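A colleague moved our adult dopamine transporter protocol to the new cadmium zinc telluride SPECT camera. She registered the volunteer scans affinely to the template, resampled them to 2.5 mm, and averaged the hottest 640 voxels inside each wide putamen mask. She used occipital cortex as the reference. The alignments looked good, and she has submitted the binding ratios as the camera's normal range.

**Review:** Please recalculate the range using **round(640 × DET^0.6)** voxels per side, with DET the absolute determinant of each affine mapping from native to template millimeters. New detectors leave the geometry unchanged. Because striata grow only as roughly head volume^0.4, registration leaves them too large in small-headed volunteers. A constant 640 voxels picks out their hottest centers and inflates the ratios.

The benefit is not established for this camera and reference region, so plot the ratios against DET both ways. The upward trend should shrink, though probably not disappear.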